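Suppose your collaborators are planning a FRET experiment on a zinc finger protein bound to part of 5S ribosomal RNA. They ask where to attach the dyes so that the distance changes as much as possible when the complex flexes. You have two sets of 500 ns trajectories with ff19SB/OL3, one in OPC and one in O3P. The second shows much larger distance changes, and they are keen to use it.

Those distances come from integrating forces, and many of the forces come from water. Change the water and you may change whether the protein stays folded. With this force field, O3P can disorganize loops, termini and metal sites, possibly by upsetting the balance of protein-water and protein-protein attraction. Pick the largest distance change, and you may be labeling whatever fell apart first.

So what do you do? Calculate RMSD for the protein by itself, and be wary if it is high and broad. Check that each zinc stays coordinated. See which residues carry the principal components, and watch them move. The O3P evidence is limited and lacks validation in solution, so look for yourself.

Then base your predictions on fixed-charge water with the zinc secured. Does OPC get a free pass? No, because over microseconds it can disrupt interfaces and RNA tertiary contacts. Follow both throughout, and run matched replicas with ff14SB/OL3 in SPC/E. Give your collaborators dye positions whose separation changes in both setups while the fingers remain folded.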